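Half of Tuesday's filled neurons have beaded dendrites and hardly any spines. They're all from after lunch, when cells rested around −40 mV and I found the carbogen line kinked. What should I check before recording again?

Check gas delivery first, because that kink very likely explains it. Losing carbogen makes slices hypoxic and the ACSF alkaline, and energy failure produces just this combination of depolarization, beading and spine loss.

Replace or reroute the line, check the cylinder, and confirm fine, steady bubbling in both the holding chamber and the rig reservoir. Gas fresh ACSF for 15 to 20 minutes, then check that pH at the bath is 7.3 to 7.4 and osmolarity is at your usual value, typically 300 to 310 mOsm. Confirm a flow of about 2 to 3 mL/min and your normal temperature.

Cut fresh slices and use the first cell as your test. It should rest where Tuesday morning's cells did, and a little Alexa dye in the pipette will show beading within minutes. If cells still decline after lunch with good gassing, look for warming or evaporation in the holding chamber, use a fresh aliquot of internal kept on ice, and shorten the holding time.

Exclude the morphology and physiology from every slice exposed to the failure, including cells that look fine, since spines can change before dendrites bead. The morning cells should be usable if they meet your usual criteria. Taping the line in place and adding an inline flowmeter will make a repeat easier to prevent and spot.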